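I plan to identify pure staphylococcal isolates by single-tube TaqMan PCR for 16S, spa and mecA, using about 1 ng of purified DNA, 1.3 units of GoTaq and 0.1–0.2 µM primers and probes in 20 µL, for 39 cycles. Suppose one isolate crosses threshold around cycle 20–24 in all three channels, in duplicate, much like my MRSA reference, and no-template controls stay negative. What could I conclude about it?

You could conclude that the isolate is Staphylococcus aureus carrying mecA, and report it as MRSA by genotype.

The 16S signal confirms amplifiable bacterial DNA, or staphylococcal DNA if your primers are genus-specific. The spa signal identifies S. aureus, and mecA encodes PBP2a, the low-affinity penicillin-binding protein responsible for methicillin resistance. Because the isolate is pure, spa and mecA belong to the same organism.

The threshold cycles also fit. One nanogram is roughly 300,000 staphylococcal genomes, which should cross in about the range you describe, with 16S often a little earlier because each genome has several copies. Trace contamination would appear much later, and your duplicates agree while the no-template controls stay negative.

Three reactions in one tube can compete for polymerase and nucleotides, but that mainly matters when an abundant target suppresses a scarce one, or when you want to calculate copy numbers. Here the targets are within severalfold of one another, all three amplify early, and the reference behaves the same way in the same mixture. Competition would delay or weaken a signal, and could not create three strong probe-specific positives. A shift of a cycle or two would leave this presence-or-absence call unchanged.

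The isolate should be regarded as resistant to methicillin, oxacillin and most other beta-lactams.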